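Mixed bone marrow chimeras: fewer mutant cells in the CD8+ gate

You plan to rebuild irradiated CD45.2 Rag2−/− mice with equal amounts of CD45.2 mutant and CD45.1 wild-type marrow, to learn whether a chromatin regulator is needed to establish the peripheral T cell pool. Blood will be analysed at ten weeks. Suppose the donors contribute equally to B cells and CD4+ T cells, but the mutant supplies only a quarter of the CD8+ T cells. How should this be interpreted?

Possible explanations: The regulator may matter to CD8+ cells, or the donor stocks may differ regardless of the mutation. In transfers of wild-type C57BL/6J spleen cells to CD45.2 Rag1−/− mice, CD45.1 CD8+ cells gain a severalfold lead in the spleen within 18 days while CD4+ and B cells remain even. It is unsettled whether this carries over to marrow chimeras. If it does, normalising to B or CD4+ cells would leave a false CD8+ defect intact.

What to check:

1. Make four or five sex-matched chimeras from a 1:1 mixture of wild-type CD45.2 and wild-type CD45.1 marrow. This is the decisive step. Use the mutant's littermates if possible, with your normal irradiation, cell dose and host stock.

2. Record the donor ratio in the graft. Because the lymphocytes will develop from precursors, use the ratio among stem and progenitor cells as the input.

3. At ten weeks, measure both markers in blood CD8+ T, CD4+ T and B cells. Leave out other lineages, where surviving host cells would be counted as CD45.2 donor cells.

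4. For each mouse and lineage, find L, the log2 of the final CD45.2/CD45.1 ratio divided by the input ratio. Each unit below zero represents another halving of that ratio.

What to do next: If L is repeatedly close to zero, interpret mutant chimeras against input under these conditions.

Otherwise, build wild-type chimeras alongside every mutant cohort, using the same competitor marrow and bleeding day. Try mutant mean L minus wild-type mean L as an initial adjustment, which rests on the stock and mutation effects combining by multiplication. Take the baseline from the same cohort each time. For confirmation, try chimeras with the markers exchanged and look for an adjusted deficit that moves with the mutation. Obtain counts and division and death measurements before invoking reduced expansion.

Assign the CD8+ shortfall to the regulator only when it exceeds whatever the wild-type chimeras show.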